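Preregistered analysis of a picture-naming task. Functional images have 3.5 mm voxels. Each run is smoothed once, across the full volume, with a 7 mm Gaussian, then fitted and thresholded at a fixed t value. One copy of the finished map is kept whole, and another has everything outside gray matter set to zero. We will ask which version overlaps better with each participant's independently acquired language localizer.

We will compute Dice for both versions and report the mean within-participant difference with its confidence interval.

Anatomical restrictions confound such comparisons when they act during smoothing, since a kernel deprived of neighbors removes less noise at the same FWHM. That would call for unsmoothed and noise-matched controls. Our mask acts on finished maps, so every retained voxel has undergone identical averaging in both versions. No matching is needed, and any difference will be attributed to discarding detections outside gray matter.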